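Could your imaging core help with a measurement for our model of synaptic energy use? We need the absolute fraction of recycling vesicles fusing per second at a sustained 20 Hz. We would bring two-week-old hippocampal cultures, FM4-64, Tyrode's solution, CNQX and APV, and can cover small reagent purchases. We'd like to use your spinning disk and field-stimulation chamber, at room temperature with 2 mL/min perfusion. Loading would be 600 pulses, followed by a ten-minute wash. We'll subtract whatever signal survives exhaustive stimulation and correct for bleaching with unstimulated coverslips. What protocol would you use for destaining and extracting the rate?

A smooth exponential at 20 Hz would be easy to obtain, but its rate equals the fusion rate only if each fusion empties a vesicle of dye. FM4-64 leaves membranes over seconds, so a vesicle retrieved quickly can keep some, and released dye can linger nearby and be taken up again. Some labs find such incomplete dye loss, while others do not. Frequent fusion with partial loss would give the same curve as rarer fusion with complete loss. Subtracting the final residue cannot fix this, because repeated rounds eventually empty those vesicles too. Perfusion at 2 mL/min clears the bath but does not hasten departure from the membrane.

If destaining were unexpectedly fast, I would suspect bleaching or network firing, but the unstimulated coverslips and CNQX with APV cover those. If it were very slow, I could not distinguish sparse fusion from retained dye or repeated use of already emptied vesicles. Both hidden processes would make your model underestimate energy use.

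I would load and wash as planned, with blockers throughout, then image at 1 Hz for a thirty-second baseline and two minutes at 20 Hz, followed by exhaustive stimulation. I would include 1 mM ADVASEP-7 in the wash and destaining solution to capture released dye. After bleaching correction and residue subtraction, I would normalise each bouton to its releasable signal and take the negative slope of log fluorescence, excluding the initial burst and noisy tail and treating cultures as replicates.

A scavenger cannot guarantee emptying during brief openings, so I would also buy FM2-10, which leaves membranes faster, and run sister coverslips identically. If it destains faster, dye escape is limiting, and I would use its rate as a lower bound. If the two agree, retention is unlikely to dominate, and I would use the FM4-64 rate as the fusion rate of labelled vesicles.

Preferential reuse remains invisible to either dye. Run this paired protocol, and enter the result in the model as a minimum for sustained fusion, since destaining alone cannot establish the absolute fraction.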